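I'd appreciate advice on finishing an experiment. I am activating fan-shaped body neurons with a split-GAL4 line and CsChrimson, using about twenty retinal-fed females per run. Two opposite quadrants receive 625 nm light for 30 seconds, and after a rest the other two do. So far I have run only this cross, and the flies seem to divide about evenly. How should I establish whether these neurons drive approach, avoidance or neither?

An even split could be avoidance, depending on your baseline. Empty split-GAL4 flies carrying the effector can be drawn to red light, and your neurons might be canceling that pull. How widely this occurs is uncertain, so check it in your arena.

1. Cross a stock with both empty hemidrivers, preferably at your line's insertion sites, to the same CsChrimson stock. Empty conventional GAL4 can lack the attraction and is no substitute. Omitting retinal is only a supplementary control.
2. Alternate control and new experimental runs, with identical rearing, retinal and light.
3. Calculate (lit − dark)/total over the final five seconds of both light periods, averaging to one value per group.
4. Subtract the control mean from the experimental mean. Build a Welch confidence interval using the standard error √(s₁²/n₁ + s₂²/n₂), where s is each genotype's standard deviation and n counts groups.
5. Report relative avoidance if the interval lies below zero, or relative approach if above. Claim neither only if it fits within a margin fixed in advance.

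Confirm any effect with another driver, and inspect the brain and nerve cord for off-target expression.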